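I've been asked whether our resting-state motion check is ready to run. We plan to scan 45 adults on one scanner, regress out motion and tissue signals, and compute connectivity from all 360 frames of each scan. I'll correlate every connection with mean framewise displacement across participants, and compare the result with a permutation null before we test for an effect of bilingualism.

One summary will vouch for each whole recording, so I should ask whether anything is lost before it is calculated. Selective removal leaves a misleading remainder: microbes collected on a seawater filter underrepresent the smallest kinds, which slip through.

In fMRI, that happens with scrubbing. The worst frames go, the remaining ones give an ordinary mean displacement, and connectivity can pass this check while still depending on how much each person lost.

But that requires frames to be removed, and we use all 360. Every jolt counts towards the mean, and everyone contributes the same amount of data. There is no data loss to test.

The plan is ready. I'll permute mean displacement across participants, calculate the overlap between observed and null distributions, and aim for over 95%.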